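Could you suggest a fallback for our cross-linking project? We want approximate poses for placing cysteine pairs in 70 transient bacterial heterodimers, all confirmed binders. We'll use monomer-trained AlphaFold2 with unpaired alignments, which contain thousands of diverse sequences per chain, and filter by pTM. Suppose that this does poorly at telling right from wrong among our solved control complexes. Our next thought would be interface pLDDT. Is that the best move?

Most people would blame thin alignments, but yours are deep for every chain.

What I notice is that your fallback consults the same judge again. Two ratings that a predictor gives itself can share a blind spot, such as confusing partly correct answers with incorrect ones. It may help more to measure something that the incorrect ones lack.

In your case, pTM and interface pLDDT are both AlphaFold's view of itself. Interface pLDDT is good at spotting highly accurate models, but barely improves on pTM once approximate poses count as successes. You could switch, see little gain, and abandon pairs whose models were good enough all along. What the bad models often lack is real contact between the chains, and this is probably why interface energy can separate them better than either score.

So rescore the models you have. First remove clashes with Rosetta FastRelax, tethering backbone and side chains to their input coordinates with constraint ramping off. Then get the REF15 cross-interface energy from InterfaceAnalyzer. About −16 Rosetta units or lower suggests a correct pose. Experience elsewhere is mixed, so let your solved controls decide whether energy really does better, and pick the threshold that maximises sensitivity plus specificity on them before placing any cysteines.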